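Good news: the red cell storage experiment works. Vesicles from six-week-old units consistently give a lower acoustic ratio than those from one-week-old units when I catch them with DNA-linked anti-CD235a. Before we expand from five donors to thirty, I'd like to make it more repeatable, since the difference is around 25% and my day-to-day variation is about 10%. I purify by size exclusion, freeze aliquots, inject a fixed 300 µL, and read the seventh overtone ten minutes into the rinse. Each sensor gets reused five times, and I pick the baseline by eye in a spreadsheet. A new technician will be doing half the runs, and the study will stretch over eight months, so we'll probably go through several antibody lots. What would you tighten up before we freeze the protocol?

The main thing I'd change is reading the ratio after a fixed 300 µL. For tethered vesicles, −Δf tracks coverage while ΔD grows more slowly, so each doubling of capture lowers the ratio by about 10%. Older units usually contain more vesicles, so heavier loading could produce some of your 25% difference, or all of it at about sevenfold.

Replot your five donors' capture curves as log ΔD against log |Δf|. If the slopes are near 0.85, compare a = ΔD/|Δf|^0.85. Otherwise, compare ΔD at matched shifts. Extrapolating the ratio to zero coverage won't remove the bias, because it doesn't level off. If the gap survives, make that comparison your readout and dilute samples to similar particle counts. Record size too, since it also affects dissipation.

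Next, buy enough of one antibody lot for the study, conjugate it in one batch and aliquot it. If that's impossible, run old and new lots side by side. Freeze single-use aliquots of a pooled vesicle reference at −80 °C and run one every measurement day, with acceptance limits set beforehand.

Run each donor's two ages together, in duplicate, blinded and in random order, with the same operator and exactly one thaw. Script the baseline as the five minutes before injection, with a drift limit such as 1 Hz per hour. Keep five uses per sensor only if the reference reads the same on the first and fifth.

Before donor six, have the technician and yourself run identical aliquots on three separate days to expose any steps you do differently.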